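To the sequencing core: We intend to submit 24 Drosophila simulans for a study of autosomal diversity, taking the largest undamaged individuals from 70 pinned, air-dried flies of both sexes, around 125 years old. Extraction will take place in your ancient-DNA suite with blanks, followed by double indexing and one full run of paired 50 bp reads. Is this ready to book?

Thank you for the details. Contamination is usually the first concern with old material, and the dedicated suite and blanks address it. Our hesitation is over selecting by size among things that dried at their own pace. The more substantial a body, the longer it may spend decomposing before it becomes stable, however sound it looks outside.

Your rule will select mostly females. It may therefore enrich for poor libraries, and with only one run you would finish with fewer good genomes than planned.

For flies this small, preservation appears to be the better guide than mass. A male of just 1 mg can deliver a good genome after a century or two, and either sex suits an autosomal study, so please choose mainly males. We cannot be sure that drying is responsible, and results elsewhere are inconsistent, so include a few females from the same collections as a check. With twenty males and four females, reserve capacity for about four weak libraries, allowing a tenth of males and up to half of females. Then book a shallow run ahead of the full one. We will report insert length, mapped fraction and duplication by sex, and set the final pool from those.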